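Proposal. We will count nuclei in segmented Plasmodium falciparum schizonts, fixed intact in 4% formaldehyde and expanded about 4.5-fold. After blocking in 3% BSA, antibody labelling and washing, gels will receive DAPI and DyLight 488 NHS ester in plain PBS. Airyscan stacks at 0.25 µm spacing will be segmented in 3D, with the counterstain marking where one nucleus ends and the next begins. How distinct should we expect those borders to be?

Review. Coarse axial sampling is the usual concern with packed nuclei, but 0.25 µm steps are ample at this expansion.

My concern is that a broadly reactive stain is being asked to show one particular structure, with its diluent treated as a neutral carrier. The solution that delivers such a stain can affect which structures stand out, so a bright image may still lack the feature you need.

That happens with this dye in these gels, for unknown reasons. In plain PBS it emphasises protein-dense structures, such as rhoptries and centriolar plaques, and the earlier block does not change that. Expect poor nuclear borders. Touching nuclei may remain merged, which would bias your counts downwards.

Put 3% BSA in the dye solution itself. Although albumin offers competing amines, this diluent makes the dye outline the red cell membrane, parasite plasma membrane and nuclear envelope. Use 10 µg/mL dye with the secondary antibodies and DAPI for 2.5 hours at room temperature, shaking gently in the dark, then wash and re-expand. The gain in contrast has not been quantified, so first compare both diluents on pieces of one gel, looking for a rim around each nucleus. For counting, subtract the NHS channel from DAPI to sharpen the gaps, build surfaces with an automatic threshold, and inspect them for merged or split nuclei.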